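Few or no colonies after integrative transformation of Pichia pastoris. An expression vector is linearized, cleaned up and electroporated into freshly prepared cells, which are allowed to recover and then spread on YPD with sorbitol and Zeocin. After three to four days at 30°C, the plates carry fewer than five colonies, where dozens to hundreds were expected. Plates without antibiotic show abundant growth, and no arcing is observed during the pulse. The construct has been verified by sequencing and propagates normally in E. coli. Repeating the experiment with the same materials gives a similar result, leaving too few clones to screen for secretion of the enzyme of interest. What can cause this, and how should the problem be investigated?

The likeliest cause is poorly competent cells or too little DNA reaching the cuvette. Growth without antibiotic shows only that cells survived. In order, I would check these:

- Competence may be low. Harvest at OD600 about 1 to 1.5 and incubate for 30 minutes at room temperature in 100 mM lithium acetate, 10 mM DTT, 0.6 M sorbitol and 10 mM Tris, pH 7.5. Wash three times in ice-cold 1 M sorbitol. Pulse 80 µL at 1.5 kV, 25 µF and 200 Ω in a 2 mm cuvette, expecting about 5 ms.
- Cleanup may be losing DNA. Check the final material on a gel and use 5 to 10 µg in at most 10 µL water. Confirm that the enzyme cuts once, within the targeting region.
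- Selection may be too harsh. Add cold sorbitol immediately, rest for an hour at 30°C, then shake with YPD for two hours. Plate everything on fresh plates with 100 µg/mL Zeocin.

To separate these, transform your construct and linearized empty vector into treated and untreated cells, with a no-DNA control, and plate on 50 and 100 µg/mL Zeocin. If only empty vector works, suspect your DNA prep or, with a constitutive promoter, product toxicity. If everything fails, try a fresh host stock and new plates. Meanwhile, restreak and PCR-check the existing colonies, since one good secretor may be enough.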